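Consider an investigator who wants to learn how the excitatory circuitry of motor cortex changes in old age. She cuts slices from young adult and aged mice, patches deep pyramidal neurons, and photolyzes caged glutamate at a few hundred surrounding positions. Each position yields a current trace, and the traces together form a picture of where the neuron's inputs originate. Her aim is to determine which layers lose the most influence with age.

A connection appears in such a picture only if the presynaptic neuron fires. Released glutamate also excites parvalbumin (PV) interneurons, whose earlier spikes are thought to hold neighboring excitatory cells below threshold. Something like a third of the input may be hidden, with the fraction differing among layers and possibly among ages. No single multiplier corrects this. Clamping at chloride reversal affects only the recorded neuron, GABA-B blockade leaves fast inhibition intact, and GABA-A blockade provokes epileptiform discharges.

The remedy is transient optical silencing. PV-Cre mice receive a Cre-dependent halorhodopsin (eNpHR3.0) virus 2–4 weeks in advance. Its spread of 0.5–1 mm must encompass the grid. Full-field 593 nm illumination, introduced by a yellow-reflecting, UV-passing dichroic, lasts from 7 ms before each flash until 60 ms afterward. The correct intensity eliminates uncaging-evoked spikes in cell-attached recordings of labeled PV neurons.

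Slices are kept in room-temperature ACSF containing calcium and magnesium at 2 mM each, 100 µM MNI-glutamate and 50 µM D-AP5. Neurons filled with cesium gluconate are held around −60 mV. Initial settings are 355 nm, 50 mW and 0.3–0.8 ms, with sites spaced at 100 µm and sampled pseudorandomly at 5-second intervals. Every neuron is mapped both with and without silencing.

Events beginning before 3 ms are excluded as direct responses, giving:

Input = summed amplitudes of EPSCs beginning at 3–25 ms − (spontaneous rate × mean amplitude × 22 ms).

Ages are compared using the silenced maps, accompanied by each layer's silenced-to-control ratio. If input is normalized to presynaptic firing, that firing is measured under the same light.

Two controls are needed. At about −5 mV, silencing should diminish IPSCs arising at 2–10 ms while largely preserving later ones. The EPSC rate should also regain baseline in roughly 10 ms, since a lasting elevation suggests polysynaptic activity.

The mechanism is inferred from limited data, so each laboratory should measure the effect itself. Incomplete opsin expression, other interneurons and severed axons leave even silenced maps as underestimates.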